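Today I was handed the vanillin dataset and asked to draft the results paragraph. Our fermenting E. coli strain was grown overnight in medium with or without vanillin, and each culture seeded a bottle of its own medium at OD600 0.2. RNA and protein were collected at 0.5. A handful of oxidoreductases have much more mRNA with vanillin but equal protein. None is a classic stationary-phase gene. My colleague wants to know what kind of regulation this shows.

Before naming any regulation, I need the inherited fraction: 0.2/0.5 is 40%. Could my control have arrived already loaded with these enzymes? Its overnight may have accumulated aldehydes of its own, while the treated overnight removed the vanillin and shut its response down. Matching the media would not prevent that reversal, and the genes need not be general stress genes.

I will request measurements of these proteins in both inocula, looking for an excess in the control. For now, I will write that transcripts were induced without a detectable protein difference after 1.3 doublings, with carryover plausible but untested.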